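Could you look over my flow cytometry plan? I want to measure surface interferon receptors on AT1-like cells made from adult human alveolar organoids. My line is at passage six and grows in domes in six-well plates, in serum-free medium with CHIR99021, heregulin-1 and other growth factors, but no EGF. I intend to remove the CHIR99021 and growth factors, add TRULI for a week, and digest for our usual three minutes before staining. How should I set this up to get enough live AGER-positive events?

Keep the CHIR99021 and growth factors in when you add TRULI. The inhibitor induces strong AGER in complete medium, and the organoids continue to grow. Your planned recipe also induces AT1 markers, but gives small, vacuolated organoids that can be very hard to dissociate unharmed.

Withdrawal is responsible for the poor growth and is the likeliest reason for the poor health. The resistance to digestion has several candidate causes: it could stem from withdrawal, but it could instead come from LATS inhibition or from being AT1-like. The organoids turn compact in either medium, so allow far more than three minutes.

Expand for 10 days, then treat for 7 days in complete medium, feeding every 2–4 days. A dose of 10 µM TRULI is a reasonable first guess, to be checked by staining a spare dome for AGER. Give a few pilot domes your withdrawal recipe, and reserve intact domes from both conditions.

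For the harvest, try about 1 mL of TrypLE per well at 37 °C. Pipette and inspect every 4 minutes, for up to 30 minutes. Once most cells are single, quench with 10 mL of cold wash medium and spin at 400 × g for 5 minutes.

Record viability, and calculate the yield as the live single-cell count multiplied by the AGER-positive fraction of those cells, divided by the number of domes. This tells you which medium delivers more usable cells. Compare the suspension with the intact domes stained for AGER as well, because the most mature cells might not survive the harvest.

Expect SFTPC-positive cells in the complete-medium culture, and expect most recovered cells to be transitional between type 2 and type 1. Your AGER gate will include those, so report receptor levels for AGER-positive cells without equating them with tissue AT1 cells. Start with complete medium plus TRULI, and size the main experiment from the pilot yield.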